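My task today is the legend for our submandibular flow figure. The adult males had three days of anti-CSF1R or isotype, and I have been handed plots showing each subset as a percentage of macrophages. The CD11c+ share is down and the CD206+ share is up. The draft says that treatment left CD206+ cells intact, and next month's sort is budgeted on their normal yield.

That rising share could hide a real loss, provided CD11c+ cells fell further. Sparing is possible, but other groups get conflicting outcomes, so I need evidence from our own dosing. I'll run a small pilot, divide treated by isotype cells per gland for each subset, and check sections stained for IBA1 and CD163 in case digestion misleads me. Until then, "intact" comes out of the legend, and the budget assumes we keep just a twentieth of each. Whichever subset actually yields fewer cells will set the final order.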